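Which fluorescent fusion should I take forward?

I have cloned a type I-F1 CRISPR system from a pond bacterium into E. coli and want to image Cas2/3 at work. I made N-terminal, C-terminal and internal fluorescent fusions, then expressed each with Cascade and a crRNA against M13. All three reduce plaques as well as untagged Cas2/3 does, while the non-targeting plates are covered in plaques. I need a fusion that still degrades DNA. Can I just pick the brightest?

Best answer: Type I-F1 Cascade can suppress M13 plaques with no Cas2/3 in the cell. A fusion ruined by its tag could therefore give exactly your plates. Your non-targeting crRNA cannot expose this, because it removes both binding and degradation.

This behaviour is known from one system expressed in E. coli, so check yours. Plate M13 on cells with the targeting crRNA alone, plus Cas2/3, plus Cascade, and plus both. If protection needs Cas2/3, your comparison stands. If Cascade is enough, it says nothing about the tags.

In that case, transform each strain with a multicopy plasmid bearing the PAM and fully matched protospacer, and separately with a non-target plasmid. Plate dilutions with inducer, selecting for every plasmid. Divide non-target by target colonies per microgram in at least three independent experiments.

Include untagged and Cascade-only strains, and check that their gap clearly exceeds the scatter. Cascade partly interferes with plasmids too, so a fusion earns credit only for what it adds above that baseline. Confirm degradation with the purified fusion before imaging.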